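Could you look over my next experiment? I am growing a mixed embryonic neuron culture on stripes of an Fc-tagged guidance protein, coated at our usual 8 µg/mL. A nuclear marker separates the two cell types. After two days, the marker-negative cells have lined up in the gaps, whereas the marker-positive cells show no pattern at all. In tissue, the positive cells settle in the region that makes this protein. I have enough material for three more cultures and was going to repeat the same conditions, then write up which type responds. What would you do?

Add stripes coated at 40 µg/mL or more, at least five times your usual concentration, and run them alongside 8 µg/mL in all three cultures. A coating that drives one cell type away can be too sparse to stop another. Your positive cells settle where the protein is made, so stopping is plausible, and repeats at 8 µg/mL could simply miss it three more times.

Precluster the protein with fluorescent anti-Fc antibody, which need not be scaled in proportion. As a guide, the EphB1-Fc recipe goes from 10 µg/mL protein with 30 µg/mL antibody to 50 with 80. Prepare Fc-only coverslips for both doses, matching molarity and antibody, so that you can recognise effects of a heavier coating itself.

Let the stripes bind for 30 minutes at 37°C, then cover them with laminin and poly-L-lysine. Seed around 750 cells/mm² and keep your two-day endpoint.

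Score cell bodies for each type on its own, as a combined count can conceal opposing behaviours. Convert counts to densities using the areas on and off the stripes, and take D_on/(D_on + D_off). Adopt the concentration at which both types depart from 0.5, the no-preference value, while the controls stay close to it.

Should the positive cells still show no pattern, stain for a downstream signal, such as Src phosphorylated at tyrosine 418 if that suits your pathway. Unequal staining on and off the stripes suggests that they sense the protein and that going higher is worthwhile.

Should they gather on the stripes, track them live or measure explant migration by cell type before calling it arrest. Attraction and adhesion also gather cells, and total outgrowth can hide one type slowing down.

Fivefold is a starting point with little evidence behind it, and some stop responses need no increase. Your own titration will have to settle the dose for this protein.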